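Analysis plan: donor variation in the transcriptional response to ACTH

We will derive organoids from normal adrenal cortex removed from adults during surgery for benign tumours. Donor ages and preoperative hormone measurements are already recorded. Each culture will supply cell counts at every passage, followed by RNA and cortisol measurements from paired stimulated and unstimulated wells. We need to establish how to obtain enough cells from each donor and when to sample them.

These counts arise from cells that aggregate into organoids and proliferate only briefly. Gel probably restricts aggregation, and in Matrigel domes such cells tend to attach and be mostly lost during passaging. We will therefore culture them in matrix-free suspension on low-adhesion plates.

Expansion, defined as cells recovered divided by cells seeded, will determine each donor's splitting schedule. RNA will be collected by passage three, before expansion declines. Because evidence on matrices is sparse, any proposed matrix must first match suspension for post-passage recovery in a spare aliquot.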